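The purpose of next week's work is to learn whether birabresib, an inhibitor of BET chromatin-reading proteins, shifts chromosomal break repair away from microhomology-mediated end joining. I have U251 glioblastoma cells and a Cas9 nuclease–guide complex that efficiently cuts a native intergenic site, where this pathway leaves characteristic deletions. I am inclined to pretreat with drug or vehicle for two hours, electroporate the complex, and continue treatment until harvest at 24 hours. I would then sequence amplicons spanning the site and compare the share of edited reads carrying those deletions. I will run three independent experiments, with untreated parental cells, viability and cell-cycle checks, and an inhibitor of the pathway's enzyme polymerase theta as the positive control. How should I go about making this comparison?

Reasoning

Birabresib suppresses transcription at many promoters, so it could appear to change repair if our assay depended on expressing a nuclease or reporter. We are delivering Cas9 as a ready-made complex and reading the DNA directly, so neither dependence applies. The intergenic target also makes it unlikely that particular deletions will change fitness under the drug. Altered expression of repair genes would be part of the effect we want to measure.

Displacing BET proteins could change access to the site, and treatment might affect recovery from electroporation. Either could reduce cutting. However, we are comparing characteristic deletions as a share of edited reads, so halving the number of cut alleles would halve both numerator and denominator. Efficient cutting should leave plenty of events to count, and the same reads will reveal any large change in overall editing.

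The drug can also hold cells in G1 or kill them. Microhomology-mediated joining needs end resection, which is favoured in S and G2, so arrest could lower its share indirectly. Two hours of pretreatment is too short to redistribute the population much before cutting begins, and our cell-cycle and viability checks will show whether later changes matter. Solvent effects are shared with the vehicle arm.

Harvest time also selects which repairs we see, because microhomology deletions accumulate more slowly than small end-joining indels. Their share at 24 hours may be below its final value, but both arms are sampled together, and waiting longer would allow more arrest and differential growth. The polymerase theta inhibitor will show whether these deletions depend on the pathway and whether a decrease is detectable within this window.

None of these concerns looks likely to undermine the comparison, and we can be fairly confident in the design. We should run it next week as planned, comparing the deletion share between drug and vehicle within each of the three independent experiments.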